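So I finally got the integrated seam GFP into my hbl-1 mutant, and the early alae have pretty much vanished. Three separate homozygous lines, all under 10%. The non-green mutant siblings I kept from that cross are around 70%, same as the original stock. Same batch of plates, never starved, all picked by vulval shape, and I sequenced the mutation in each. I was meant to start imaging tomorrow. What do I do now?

Hold off on the green lines and image the non-green mutants by DIC tomorrow, which shows both alae and seam nuclei. Something on the reporter chromosome is probably suppressing hbl-1, and all three lines inherited the same insertion.

There are three candidates:

1. The array itself is my best bet. Integrated scm::gfp can nearly erase precocious alae in lin-42 nulls, possibly because its many promoter copies soak up transcription factors, and hbl-1 may be similarly sensitive. Switch to a single-copy marker with a different promoter, or try elt-5::his-24::mCherry (gaIs233).
2. A linked mutation or the insertion site could be responsible, as integration often causes collateral damage. Outcrossing can remove a separable mutation, but a disrupted gene means changing markers.
3. The reporter could shift vulval timing relative to the molts, so you score too young. Follow about ten worms per strain through the L3 molt and score just after ecdysis. If the alae return, stage by molt.

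Check green adults and the reporter-only strain too. Poor adult alae would suggest a defect in making alae rather than restored timing.

Start crossing in the replacement marker now. It could also interfere, so compare about 30 marked and unmarked siblings before imaging, scoring alae as absent, partial or complete. If you want the cause, test an independent insertion of the same construct: suppression again implicates the array, while about 70% points to the original chromosome or its copy number. Freeze a suppressed line, since it may hold an interesting modifier.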